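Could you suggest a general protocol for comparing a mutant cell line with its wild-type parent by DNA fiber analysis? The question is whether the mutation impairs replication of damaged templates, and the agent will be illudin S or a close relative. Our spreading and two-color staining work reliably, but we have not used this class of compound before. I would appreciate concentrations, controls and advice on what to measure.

Plan around the fact that these drugs act with a lag. Illudin S must be activated before it forms adducts, and its effect on replication deepens for hours after the medium is changed. The familiar practice of starting the second label as soon as treatment ends can underestimate a defect or miss it entirely.

1. **Prepare the controls.** Alongside mutant and parent, include cells known to lack tolerance, such as PCNA-K164R or polymerase κ-depleted cells. Give every genotype a vehicle arm with identical timing.
2. **Record the baseline.** Incubate undamaged cells in 25 µM CldU for 30 minutes and wash.
3. **Expose the cells.** Apply illudin S at 50 ng/ml for one hour. A related compound may need a different dose.
4. **Let the effect develop.** Wash, then incubate for three hours with neither drug nor analog. This step has the greatest bearing on whether you see a defect.
5. **Label again.** Apply 250 µM IdU for 30 minutes, rinse with cold PBS and collect the cells.
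6. **Measure unpaired tracks.** The pulses are four hours apart, so do not demand contact between colors or assign nearby tracks to one fork. Compare the two length distributions within each condition, using median IdU length divided by median CldU length as a summary.

Vehicle ratios should sit around one, and the treated parent's may too. The known deficient cells must show shortening before you can trust a negative result. A drug-dependent drop that is greater in your mutant than in its parent supports impaired tolerance.

Support for three hours is narrow, and activation differs among cell lines and compounds. Run a pilot with gaps of zero, one and three hours, then use the shortest giving clear separation between the deficient control and the parent. Longer is not necessarily better, since RPA and γH2AX signals can rise by six hours and shortening may then partly reflect collapse.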